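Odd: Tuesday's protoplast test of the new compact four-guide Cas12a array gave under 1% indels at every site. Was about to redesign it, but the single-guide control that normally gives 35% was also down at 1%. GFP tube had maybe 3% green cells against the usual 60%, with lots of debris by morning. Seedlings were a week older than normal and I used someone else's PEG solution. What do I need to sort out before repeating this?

Sort out protoplast health and transfection first, and leave the array alone. With GFP at 3% and the proven guide failing too, it hasn't had a fair test.

1. Seedling age is my first suspect, given the debris. Older tissue digests less readily and often gives cells that survive transfection poorly. Sow now and harvest at your normal age, using well-watered plants and a fresh blade. Look for round, intact cells with at least 80% viability by fluorescein diacetate staining before adding DNA.

2. The borrowed PEG is a close second, since old or differently formulated solution can both reduce uptake and kill cells. Make your own on the day, fully dissolved and at room temperature. Follow your usual recipe, typically 40% PEG 4000, 0.2 M mannitol and 100 mM calcium chloride, mixed 1:1 with the cells and DNA.

3. Buffers or handling come next if those changes don't help. Bursting before PEG suggests wrong osmolarity or rough treatment, so remake the enzyme solution, W5 and MMG, use wide-bore tips and spin gently. If the cells only deteriorate overnight, check for bacteria and wash the PEG out more thoroughly.

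The quickest check is a GFP-only run with seedlings of the right age, split between fresh PEG, borrowed PEG and no PEG. Use a plasmid prep that has worked before, and run the same three tubes with older seedlings if any remain. Failure only with borrowed PEG implicates the solution, while older cells doing badly even with fresh PEG implicates age. If everything dies, including the tubes without PEG, look at the isolation and buffers.

Once GFP is back near 50 to 60%, repeat the array in triplicate alongside the single-guide control. If you have cells to spare, add those tubes to the check run with fresh PEG, freeze the pellets at the usual time, and sequence only if GFP looks right. Consider redesigning only if the control returns to about 35% and the array stays low.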